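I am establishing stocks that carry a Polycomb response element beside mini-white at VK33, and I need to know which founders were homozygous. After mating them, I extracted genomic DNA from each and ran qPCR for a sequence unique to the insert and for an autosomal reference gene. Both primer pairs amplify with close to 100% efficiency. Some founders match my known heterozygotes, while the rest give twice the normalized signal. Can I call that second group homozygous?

Most people would read twice the signal as two copies, and here that is correct. Expecting a doubling becomes unsafe with eye pigment, because mini-white alone can rise far more than twofold in homozygotes, which can mask silencing. You measured genomic DNA, whose copy number is unaffected by reporter expression, so you need no empty reporter baseline.

Calculate ΔCt = insert Ct − reference Ct, then subtract the known heterozygotes' mean ΔCt to obtain ΔΔCt. Call founders heterozygous when 2^(−ΔΔCt) is near 1 and homozygous when it is near 2. Repeat any intermediate samples.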